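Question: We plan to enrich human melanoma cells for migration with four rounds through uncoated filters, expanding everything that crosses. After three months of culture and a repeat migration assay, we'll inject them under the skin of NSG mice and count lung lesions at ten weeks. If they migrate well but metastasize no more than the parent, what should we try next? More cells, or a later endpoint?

Best answer: Both options keep a long stretch of competitive growth between your last check and your readout. During any such stretch, the best survivors gain ground whether or not they have the property you care about. Yeast deletion stocks illustrate this: a much-propagated strain can be hardier than a newly made equivalent, probably because compensated variants have replaced the original.

Your filters will probably let some ordinary cells through. If those do better in mice, both groups end up with much the same tumors, and you'd conclude that migratory cells metastasize normally when they might hardly be present.

In breast cancer, an invasion-enriched line can hold its phenotype for months while parental-like cells make nearly all its lesions. The evidence is narrow, so for melanoma this is a suspicion to test. Find a heritable difference in DNA content or copy number, or, failing that, barcode clones whose migration you have measured. Determine the migratory cells' share of the actual injected batch, then of the human cells in each tumor and accessible metastasis. A maintained share would argue against replacement. If it collapses, purify those cells, confirm their migration and inject them alone.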